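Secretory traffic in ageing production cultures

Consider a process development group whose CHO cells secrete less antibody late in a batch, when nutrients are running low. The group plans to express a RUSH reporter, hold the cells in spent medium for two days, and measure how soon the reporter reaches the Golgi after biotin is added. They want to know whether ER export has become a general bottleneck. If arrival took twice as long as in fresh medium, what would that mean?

It would mean that this reporter takes longer to be released and delivered, which falls short of showing a general bottleneck. The measured interval covers biotin uptake, detachment from the streptavidin hook and transport, and it describes only one protein.

A RUSH reporter can stay slow while other cargoes recover. This happens in human RPE1 cells after 24 hours in Earle's salts, where ManII-SBP-GFP is still delayed but SLF-released ss-DsRed and endogenous ERGIC-53 are back to roughly fed rates. Slower release and a real cargo-specific defect are both possible causes. CHO cells in spent medium may behave differently, so the mismatch is a risk that the group should test for.

The essential move is to change how the cargo is released. A panel of RUSH reporters does not do this, and its members could all agree because of their common trigger.

1. Prepare cells in fresh medium and after short and long exposures to spent medium, and run all assays side by side.
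2. Time Golgi arrival of the RUSH reporter, using 200 nM biotin as a starting dose.
3. Time Golgi arrival of FKBP-aggregated ss-DsRed, using 50 µM SLF as a starting dose.
4. Tag endogenous ERGIC-53 with SNAP and follow its accumulation at new peripheral sites. This proxy for export involves no release step.
5. If RUSH is the only slow assay, repeat it in both media with much more biotin. A gap that disappears shows that release was limiting.
6. If the gap survives, place the same cargo under SLF control. A delay that accompanies the cargo points to a true transport defect, and one seen only with RUSH points to the assay.

The group should treat ER export as generally impaired only if both triggered reporters and the endogenous cargo slow. If RUSH slows alone, they should record a cargo- or assay-specific delay and keep looking for the cause of the falling yield.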